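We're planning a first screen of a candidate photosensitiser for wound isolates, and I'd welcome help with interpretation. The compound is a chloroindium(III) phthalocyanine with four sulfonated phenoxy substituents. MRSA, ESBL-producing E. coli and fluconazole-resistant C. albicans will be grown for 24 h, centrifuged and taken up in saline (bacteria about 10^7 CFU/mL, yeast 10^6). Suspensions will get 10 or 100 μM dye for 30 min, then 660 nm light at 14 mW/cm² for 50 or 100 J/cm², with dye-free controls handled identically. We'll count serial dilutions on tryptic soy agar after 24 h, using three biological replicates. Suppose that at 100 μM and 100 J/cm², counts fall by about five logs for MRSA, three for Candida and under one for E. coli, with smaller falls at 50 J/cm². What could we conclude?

My first question is what the dye does besides absorbing light, since dye-free controls can't reveal dark toxicity. The exposures take about one and two hours, so the higher fluence may also mean longer contact. Still, indium is held tightly in the macrocycle, and sulfonated phthalocyanines are generally poor dark antimicrobials, lacking the positive charge that disrupts membranes. Five logs of dark killing within two and a half hours would be surprising.

What about the saline and the lamp? These organisms ordinarily tolerate a few hours in saline, and your controls cover that and red light alone. The dye will turn some light into heat that the controls don't experience, but at 14 mW/cm² I'd expect roughly a few degrees, well short of lethal from room temperature.

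Salt also encourages this dye to stack, and at 100 μM it can shade the deeper liquid. Both reduce killing, so they could flatten the concentration response but wouldn't manufacture your result. The sulfonates also hinder passage through the negatively charged outer membrane of E. coli, which fits its survival.

I'd conclude that dye plus light gives strong killing of this MRSA isolate, substantial killing of the Candida and little effect on the E. coli in saline, very probably by a fluence-dependent photodynamic action. A foil-wrapped dye sample held for the same time would let you state the light-dependent share, and I'd expect it to show little loss. The compound merits follow-up for MRSA and Candida, with activity in wound fluid and biofilms, and host-cell safety, still to be established.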